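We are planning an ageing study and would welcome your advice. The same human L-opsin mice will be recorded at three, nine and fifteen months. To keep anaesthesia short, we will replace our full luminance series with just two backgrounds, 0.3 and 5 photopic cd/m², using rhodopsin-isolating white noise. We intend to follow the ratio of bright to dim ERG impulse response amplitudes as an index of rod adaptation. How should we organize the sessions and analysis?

Your 5 cd/m² background sits inside the range, about 2.5 to 10 cd/m², where rhodopsin modulation can evoke a cone-like waveform of opposite sign. Because it nearly matches the directly driven cone response in size, it would pass for a healthy rod signal, and your ratio would compare two different kinds of response.

Begin with a pilot luminance series. Reports from different laboratories conflict, so establish whether your colony shows the switch and at what level. Then choose two backgrounds below it for the index, perhaps 0.16 and 0.6 cd/m².

At each visit, collect duplicate rhodopsin and L-opsin runs at matched mean chromaticity, plus an unmodulated run for noise. Derive impulse responses from pigment excitation. Before placing cursors, calculate signed correlations against the dimmest rod waveform and the negative of the corresponding cone waveform. Repeat this at every age, since the boundary may not stay fixed.

Form ratios only from rod-shaped traces that exceed noise. If you keep 5 cd/m², follow any inverted response there as a separate outcome.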